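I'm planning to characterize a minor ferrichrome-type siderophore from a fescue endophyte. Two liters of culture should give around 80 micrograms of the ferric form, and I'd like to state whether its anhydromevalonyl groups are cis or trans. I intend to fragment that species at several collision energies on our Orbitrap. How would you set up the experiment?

Change the precursor, because the ferric form doesn't appear to register geometry. Free some ligand with 8-hydroxyquinoline and fragment its [M+H]⁺ at 100,000 resolving power, treating desferrirubin and desferrirhodin identically. Trans desferrirubin loses hydroxyornithine strongly (130.074 Da, whereas 130.063 is acyl plus water). Cis desferrirhodin shows mainly successive 112.052 Da acyl losses. Beyond these and trans epichloënin A, the rule's reach is unsettled, particularly for other cis or mixed compounds. Provided the references clearly differ, publish a convincing match as provisional. Without one, work up about a milligram for NMR.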